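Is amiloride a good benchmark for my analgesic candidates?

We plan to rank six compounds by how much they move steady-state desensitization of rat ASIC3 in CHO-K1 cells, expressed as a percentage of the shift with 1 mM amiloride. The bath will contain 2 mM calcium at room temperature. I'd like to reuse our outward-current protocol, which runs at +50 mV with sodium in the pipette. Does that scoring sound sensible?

You would be dividing by nearly zero. People tend to treat gating effects as indifferent to voltage, but amiloride's shift is only about 0.1 pH units under your protocol, compared with 0.4–0.7 at −70 mV. A modest candidate could look outstanding, and small errors in the benchmark would swing every score.

Run amiloride and each candidate at both potentials. For a quick check, hold cells near pH 6.9 for 20 seconds with compound or vehicle, then pulse to pH 6 without compound. Express that peak relative to a pulse from pH 8. Vehicle should desensitize similarly at both potentials, and amiloride should protect at −70 mV. Then collect full curves, including longer holds, since amiloride slows desensitization onset.

Don't change calcium or the internal between potentials. It isn't yet clear whether sodium in place of potassium helps cause the loss. Your compounds may or may not share amiloride's voltage dependence, which is why each needs testing.

Benchmark at −70 mV, and report the +50 mV shifts separately in plain pH units.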